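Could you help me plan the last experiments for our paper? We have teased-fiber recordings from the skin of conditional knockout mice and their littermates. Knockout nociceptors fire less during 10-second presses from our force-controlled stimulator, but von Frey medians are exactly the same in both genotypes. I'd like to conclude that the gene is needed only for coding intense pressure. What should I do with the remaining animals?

Exactly equal medians probably mean that both groups landed on one filament. With forces spaced roughly twofold apart, that can happen despite a sizable threshold shift.

Use those animals to measure threshold continuously. Program your stimulator to ramp under feedback from 0 to 100 mN across 10 seconds, adjust it in pilots, then hold rate and tip constant. At each fiber's most sensitive spot, record the force when the first evoked spike appears. Compare genotypes within fiber classes, and keep your conclusion only if the confidence intervals exclude a shift that would matter.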